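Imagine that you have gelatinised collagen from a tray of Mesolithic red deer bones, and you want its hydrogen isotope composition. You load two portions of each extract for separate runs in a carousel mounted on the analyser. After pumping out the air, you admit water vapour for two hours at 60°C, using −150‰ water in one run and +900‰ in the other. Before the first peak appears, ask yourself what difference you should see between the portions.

Take your expectation from measurements made the same way. For collagen equilibrated online like this, about 6% of the hydrogen exchanges, usually within 5–10%. The separation is approximately that fraction times the water gap, so our 1050‰ becomes just 60–65‰.

Why not use the familiar 17–25%? It mostly reflects offline handling, which may let moisture back onto the sample, and discounting it for our modest temperature still predicts too much. Laboratories do not all agree here, so test the prediction: divide your observed separation by 1050 to estimate your own fraction.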